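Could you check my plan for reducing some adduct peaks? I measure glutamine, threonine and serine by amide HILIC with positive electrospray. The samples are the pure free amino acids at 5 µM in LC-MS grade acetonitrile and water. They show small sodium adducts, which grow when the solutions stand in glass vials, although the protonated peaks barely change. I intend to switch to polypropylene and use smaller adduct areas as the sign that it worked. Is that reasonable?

Small adducts like these arise when traces of sodium from glass, solvents or tubing join the analyte in the spray. With so little present, adduct area mainly follows the sodium supply.

The reading gets harder in a salty matrix such as plasma. There, sodium elutes as a broad band that strongly suppresses ionization. Removing most of it can enlarge the [M+2Na−H]⁺ peaks of polar amino acids eluting behind it, probably because ionization recovers while enough sodium remains to form adducts.

Your samples are pure compounds in clean solvent, so they carry no such salt load. The steady protonated peaks agree with that. There is no heavy suppression to relieve, and your plan is sound.

Divide one fresh solution between glass and polypropylene vials and let them stand for the same time. Inject them alternately, with solvent blanks, and compare the adduct areas. Smaller adducts alongside steady protonated peaks mean that the change worked. If some adduct signal persists, try fresh mobile phase and clean solvent bottles.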